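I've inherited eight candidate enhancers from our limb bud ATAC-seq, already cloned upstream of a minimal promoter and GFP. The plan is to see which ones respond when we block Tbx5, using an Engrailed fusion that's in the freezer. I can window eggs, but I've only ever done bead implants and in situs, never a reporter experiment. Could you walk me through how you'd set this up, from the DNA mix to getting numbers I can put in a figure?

I'd electroporate the forelimb field, harvest a day later and measure GFP relative to a co-electroporated red marker. First test all eight without the fusion, since some ATAC peaks won't be active enhancers, and sequence the freezer plasmid while you practice.

Use endotoxin-free DNA at final concentrations of about 1 to 2 µg/µl reporter, 0.5 µg/µl CAG-mCherry and 0.5 to 1 µg/µl Tbx5-EnR or the Engrailed domain alone as its control, in PBS with a little Fast Green. Split one reporter and mCherry master mix between conditions. Include the minimal promoter alone, an empty vector control and, ideally, a known Tbx5-responsive enhancer. Also run a reference enhancer in the same backbone under both conditions, choosing one from an unrelated limb cell type that Tbx5 doesn't control and that gives countable signal at harvest. An Engrailed fusion can raise even unrelated enhancers a few fold over Engrailed alone, and the minimal promoter may be too quiet to show it. The reference tells you whether that happens with Tbx5 in limb.

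At HH14 to 15, inject into the coelom beside somites 15 to 20 using a pulled capillary. Put the positive electrode above the somatopleure and the negative beneath the embryo, so the DNA moves dorsally into the future limb mesenchyme. Try three to five 50 ms pulses at around 10 V, adjusting for your electrode gap on mCherry-only embryos. Add Ringer's with antibiotics, seal well, and allow about twelve eggs per condition to get six usable ones.

Harvest at about 24 hours, because blocking Tbx5 truncates the wing and later differences may just reflect lost tissue. If buds are already stunted, halve the fusion dose. Choose embryos by mCherry alone and photograph both channels at fixed exposures. Then dissociate each bud in trypsin for about 10 minutes at 37°C, quench, strain and run flow, setting gates with unelectroporated and single-color samples. Record percent GFP-positive and GFP intensity among live red cells. Without a cytometer, measure background-subtracted GFP over mCherry within the red area in Fiji.

Plot one point per embryo, relative to that day's Engrailed-only control, across three experimental days. Test log ratios with condition and day as factors, correcting for the number of enhancers. Call a significant increase specific only if its fold change clearly exceeds the reference's in each experiment. An Engrailed fusion can also repress enhancers that don't normally need Tbx5, so follow up hits by mutating their T-box sites.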